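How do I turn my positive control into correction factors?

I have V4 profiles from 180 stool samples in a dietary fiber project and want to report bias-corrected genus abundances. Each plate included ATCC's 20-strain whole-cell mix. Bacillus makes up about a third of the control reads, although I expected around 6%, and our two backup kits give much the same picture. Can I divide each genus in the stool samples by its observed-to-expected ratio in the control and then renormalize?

Best answer: Hold off on correcting anything until you have run a whole-cell mock from another supplier through all three kits. The ATCC product can give about five times its nominal Bacillus with methods that perform well elsewhere. That alone lowers the other shares by about a quarter. Your factors could therefore transfer a peculiarity of the control into your participants' profiles.

Extract both mocks in duplicate with blanks, and sequence matching DNA standards. Calculate each target as cell fraction times 16S copies, divided by the total of those products. Genus ratios within about threefold for cells and 1.5-fold for DNA are reasonable.

If every kit recovers the new mock while showing the same large ATCC excess, report the ATCC result, but use it neither for correction nor for ranking kits. If only your main kit fails the new mock too, suspect that kit. If everything fails, inspect the shared steps, including PCR and classification.

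The excess is unexplained and thinly documented, so check it by qPCR or with a fresh lot. Even kits that agree may share a bias, so avoid calling the stool abundances unbiased.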